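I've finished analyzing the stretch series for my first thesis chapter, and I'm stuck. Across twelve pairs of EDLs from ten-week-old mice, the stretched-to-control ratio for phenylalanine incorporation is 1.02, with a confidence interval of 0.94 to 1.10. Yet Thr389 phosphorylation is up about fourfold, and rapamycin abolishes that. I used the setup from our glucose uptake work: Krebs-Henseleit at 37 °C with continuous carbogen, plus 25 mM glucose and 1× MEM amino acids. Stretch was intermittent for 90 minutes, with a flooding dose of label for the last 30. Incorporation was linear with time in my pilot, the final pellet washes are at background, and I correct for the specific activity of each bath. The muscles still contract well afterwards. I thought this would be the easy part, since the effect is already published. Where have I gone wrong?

Probably nowhere in your technique. My best bet is the medium: in Krebs-Henseleit, even with glucose and 1× MEM amino acids, stretch can activate mTORC1 without detectably raising synthesis. High-glucose DMEM supports both responses. It supplies more amino acids, plus vitamins, but the ingredient that matters is unknown, so don't count on one supplement fixing your buffer.

First, compare stretched and control pairs in your buffer and in high-glucose DMEM with glutamine, matching phenylalanine concentrations (DMEM already contains 0.4 mM). Judge by incorporation, and repeat your Thr389 and rapamycin controls in DMEM.

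If DMEM stays flat, run a few pairs in it with and without 100 nM insulin. A rise points toward timing, since synthesis can lag behind signaling or be suppressed during loading. Try labeling one to two hours after stretch ends. No rise suggests core hypoxia at 37 °C, which good contractions don't exclude. Try 30 °C or smaller muscles.

Check the published medium and labeling window too. If these changes fail, your tight interval supports reporting signaling without a substantial synthesis increase under these conditions.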